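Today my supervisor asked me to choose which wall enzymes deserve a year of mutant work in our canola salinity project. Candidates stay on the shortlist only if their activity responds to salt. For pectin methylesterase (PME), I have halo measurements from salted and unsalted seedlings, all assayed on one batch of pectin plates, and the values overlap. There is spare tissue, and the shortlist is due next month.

Most people would cross PME off on seeing those halos. But extraction replaces the ions around the enzyme, so I could be discarding a candidate that salt stimulates directly. Before ranking it, I'll prepare NaCl-free extracts in 500 mM KCl and run equal portions on plain gels and gels containing 100 mM NaCl. I'll also compare both groups' wall pectin using 2F4. If salt enlarges the halos and treated walls are more de-esterified, PME stays, although its activation in living canola would still be an inference.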